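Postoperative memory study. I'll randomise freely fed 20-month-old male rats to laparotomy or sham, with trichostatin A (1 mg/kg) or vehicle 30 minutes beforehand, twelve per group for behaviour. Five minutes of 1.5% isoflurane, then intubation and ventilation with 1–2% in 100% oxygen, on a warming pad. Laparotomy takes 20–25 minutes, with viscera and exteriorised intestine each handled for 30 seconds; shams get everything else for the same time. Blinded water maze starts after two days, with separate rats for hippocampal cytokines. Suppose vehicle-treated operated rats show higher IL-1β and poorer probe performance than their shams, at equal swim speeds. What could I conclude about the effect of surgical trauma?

The comparison isolates surgery provided that operated rats suffer no separate physiological insult which the shams escape. Low oxygen, carbon dioxide retention and low glucose can all affect the hippocampus, but they would have to be substantial and worse in the operated group.

Ventilation with 100% oxygen leaves a wide margin against hypoxaemia, and controlled ventilation limits carbon dioxide accumulation. A minute or so of visceral handling is unlikely to disturb either enough to impair memory days later. Freely fed rats have ample glycogen for a 25-minute procedure, and both isoflurane and surgical stress tend to raise glucose. The warming pad limits heat loss from the open abdomen, while any effects of intubation, oxygen and anaesthetic exposure are shared with the shams.

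Postoperative discomfort could also impair maze performance without affecting memory. However, equal swim speeds argue against a meaningful motor deficit, and a probe trial measures where the rat searches after several days of recovery. Measuring cytokines in separate animals also keeps swimming stress out of the IL-1β result.

The supported conclusion is that laparotomy with visceral handling raises hippocampal IL-1β and impairs spatial memory performance in aged male rats, beyond any effect of anaesthesia and ventilation alone. Surgical trauma here includes its ensuing pain, stress and inflammation, on a background of isoflurane. The findings are consistent with neuroinflammation contributing to the deficit, although showing that IL-1β causes it would require a selective intervention such as IL-1 receptor blockade.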